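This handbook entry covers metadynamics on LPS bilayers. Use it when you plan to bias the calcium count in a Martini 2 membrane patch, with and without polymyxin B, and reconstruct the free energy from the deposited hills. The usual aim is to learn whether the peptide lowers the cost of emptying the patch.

The bias visits calcium-poor states. In Martini 2 umbrella sampling, these freeze Ra-LPS/POPE, and colistin advances the onset, so check here too.

1. Compare phosphate fluctuations in equal-length segments, across all calcium counts and loadings, with unbiased, peptide-free values, because convergence doesn't establish mobility.
2. Mark comparisons involving frozen segments as confounded. Freezing probably explains why colistin stiffens Martini 2 profiles while slightly softening atomistic ones, although those simulations differ in several respects.
3. Confirm the peptide's effect in another force field before reporting it, since its sign can depend on the model.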